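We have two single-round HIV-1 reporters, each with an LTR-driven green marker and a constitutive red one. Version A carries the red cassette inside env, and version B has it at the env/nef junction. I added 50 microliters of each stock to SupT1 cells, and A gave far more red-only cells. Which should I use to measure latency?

Most people would pick A for its larger silent population. However, its cassette interrupts the tat/rev intron, which can manufacture silence by cutting Tat and Rev output. Choose B, with the cassette beyond the second exons, and accept losing Nef.

Equal volumes also need not infect equally, and heavier infection lowers apparent latency. Titrate both stocks, then compare double-positive cells as a fraction of all red cells at matching total red percentages.

Published findings conflict, so verify the cause by measuring each version's tat/rev RNA, normalized to gag, against its parent after transfection.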